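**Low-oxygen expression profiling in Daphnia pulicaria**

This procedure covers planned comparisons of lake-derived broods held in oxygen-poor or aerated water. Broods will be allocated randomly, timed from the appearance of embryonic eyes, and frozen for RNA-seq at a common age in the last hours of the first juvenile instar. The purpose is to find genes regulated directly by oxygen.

1. **Keep broods separate through sequencing, and rear extras.** In the related D. pulex clone R9, equal-aged broods at this stage split into two expression classes, differing by more than a predator cue's effect. If pulicaria splits too, unequal representation could be misread as oxygen regulation.
2. **Find out whether it does.** Color a PCA of the 500 most variable genes by oxygen, kkv and nvd1. These two genes increase ahead of molting.
3. **Analyze normally if marker levels match across broods.** Clustering alone is no reason for exclusion.
4. **Try timing the extras' molts if markers segregate perfectly with oxygen.** Counts alone cannot disentangle pace from regulation.
5. **Adjust if markers track structure common to both treatments.** Derive a score from the first principal component of their variance-stabilized counts. Compare `~ score + oxygen` with `~ score` using a likelihood-ratio test. Where classes are distinct, use one with both treatments replicated, so class cannot drive the contrast.
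6. **Report the unadjusted results as well.** Correction carries no assured advantage and can delete real effects, so submit both gene tables.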